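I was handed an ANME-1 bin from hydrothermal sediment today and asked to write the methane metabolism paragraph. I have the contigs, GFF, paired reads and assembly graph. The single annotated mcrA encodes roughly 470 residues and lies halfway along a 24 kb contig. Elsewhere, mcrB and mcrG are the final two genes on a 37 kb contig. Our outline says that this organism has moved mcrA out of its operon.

Before I write that, I need to explain why the protein is about 100 residues short. With kilobases on either side, it wasn't clipped by a contig boundary. It could be the extra, truncated mcrA that some ANME-1 carry. I'll check for flanking XerC/XerD-type integrases, and perhaps COG4090 genes.

Relocation also requires that mcrA be absent after mcrG, and the GFF can't establish that. A similar second copy could break the assembly there, leaving a remnant too small to be called. So my main job is to cut out everything beyond mcrG and compare all six translations with full-length ANME-1 McrA. For a tiny tail, I'll align nucleotides.

Any hit goes into a reference alignment with the short gene. Matching positions in different surroundings would mean two loci. I'll then check the junctions in the reads and graph, and compare both contigs' coverage and taxonomy, since the precedent comes only from MAGs.

Given integrases and a remnant, I'll write "probable mcrBGA interrupted by assembly, with a separate truncated mcrA." If the tail is unsearchable, copy number stays unresolved.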